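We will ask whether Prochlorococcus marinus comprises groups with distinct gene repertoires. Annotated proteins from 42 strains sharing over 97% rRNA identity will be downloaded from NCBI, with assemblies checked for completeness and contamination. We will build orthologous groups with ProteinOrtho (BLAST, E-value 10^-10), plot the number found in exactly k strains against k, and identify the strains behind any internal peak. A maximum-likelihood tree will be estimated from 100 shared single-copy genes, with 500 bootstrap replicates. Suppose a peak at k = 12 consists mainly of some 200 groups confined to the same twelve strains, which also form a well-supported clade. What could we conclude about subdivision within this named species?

A gene-frequency plot is normally U-shaped, with rare genes at one end and core genes at the other. An internal peak could combine unrelated sets of twelve strains, but here about 200 groups pick out the same twelve, and sequence variation in shared genes recovers that set too.

The BLAST cutoff could split divergent orthologues, making a shared family appear clade-specific. However, 10^-10 is permissive for proteins of ordinary length among these relatives, and reciprocal matching limits false mergers. Some short or fast-evolving proteins may be misassigned, but most of the 200 would have to be wrong to erase the peak, which is unlikely. Assembly gaps are a weaker explanation still, since the same genes would have to be missed in thirty checked genomes.

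The result would support real subdivision within P. marinus: the twelve strains form a lineage with a distinct shared gene repertoire, despite their high rRNA identity with the rest. That lineage is a reasonable candidate for a separate ecotype or taxon, although species rank would depend on further criteria such as genome-wide nucleotide identity. The other thirty strains need not form a single coherent group.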